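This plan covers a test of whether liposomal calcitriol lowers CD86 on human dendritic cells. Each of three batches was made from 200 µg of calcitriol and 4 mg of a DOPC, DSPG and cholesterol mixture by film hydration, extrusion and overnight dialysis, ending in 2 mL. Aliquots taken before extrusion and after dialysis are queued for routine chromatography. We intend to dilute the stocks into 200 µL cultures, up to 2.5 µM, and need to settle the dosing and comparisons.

The main phospholipid is DOPC, which is unsaturated and holds calcitriol well. Severe loss arises when cholesterol-containing liposomes are built on saturated DSPC. Those retain about 2% after extrusion and dialysis, whether anionic or cationic, which can put micromolar doses out of reach. Our batches contain no DSPC and should retain about 60%, so we will keep the formulation and run an ordinary dilution series.

1. We will draft the plate layout from the expected stock concentration. In µM, this is 2.4 × input in µg × fraction retained / final volume in mL. Here, 2.4 × 200 × 0.6 / 2 gives about 145 µM.

2. We will measure calcitriol and lipid in the queued aliquots by reversed-phase chromatography. Percent loading is 100 times the drug concentration after dialysis divided by that before extrusion, adjusted for any volume change. Lipid recovery will show how much of any loss reflects lost vesicles.

3. We will set final pipetting volumes from each batch's assay, since the 60% planning figure rests on one laboratory's experience. At the expected concentration, the top dose takes about 3.5 µL per culture and supplies at most about 35 µg of lipid per mL. The usual viability stain will check that the cells tolerate this.

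4. Each donor's cells will also receive empty liposomes matched to each batch's lipid dose, free calcitriol at the same drug concentrations, and solvent alone.

5. We will express CD86 relative to the appropriate control within each donor, plot it against dose, and compare the liposomal and free drug curves.

6. We will record size, polydispersity and zeta potential as measures of particle quality, and reassay the drug in any stock used after storage.

The intended dose range should be comfortably reachable, and the experiment can proceed as designed.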